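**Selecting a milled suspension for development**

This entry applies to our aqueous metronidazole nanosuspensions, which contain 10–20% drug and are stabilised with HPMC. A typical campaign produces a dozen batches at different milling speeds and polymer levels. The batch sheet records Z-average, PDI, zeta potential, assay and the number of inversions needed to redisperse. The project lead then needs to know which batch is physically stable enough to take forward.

These readings come from a suspension in which drug continually dissolves and redeposits. Small particles are more soluble and feed larger crystals, faster when warm. DLS describes the prevailing nanoparticles in a diluted aliquot, so it can stay steady while sparse needles grow and settle. The other entries concern aggregation, caking and total drug. **Microscopy must therefore precede any ranking.**

1. Redisperse each fresh batch and examine it undiluted at 200× and 500×. Photograph a fixed number of fields so that batches get equal scrutiny. Keep slides wet, because drying can create crystals.
2. Score needles longer than 2 µm as present or absent. Log positive batches as initial failures and leave them out of the storage analysis, since storage did not cause their failure.
3. Seal the rest and hold portions at room temperature and 40 °C for ten days. Repeat the microscopy, because a clean start does not exclude later growth.
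4. Run DLS alongside. Dilute with drug-saturated solution filtered at 0.1 µm so that the particles do not dissolve.
5. Reject every batch with needles, regardless of DLS. The finest may be the first to fail. If microscopy was omitted, record only the size change and "crystal growth not assessed".
6. Choose among needle-free batches. Confirm on independent preparations and in the final vehicle, since either may behave differently.
7. If none passes, try gentler milling and more steric polymer to slow growth. HPMC near 3% is a tentative starting point. Do not use viscosity as evidence of stability.
8. Given enough passes and failures, fit ln[p/(1−p)] = a + bd separately for each condition, where p is needle probability and d is initial diameter. Report the midpoint, −a/b, with its uncertainty. Negative b means finer batches are riskier.

The evidence behind this procedure is narrow, so inspect every batch instead of borrowing a size cutoff. A ten-day pass does not establish shelf life.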